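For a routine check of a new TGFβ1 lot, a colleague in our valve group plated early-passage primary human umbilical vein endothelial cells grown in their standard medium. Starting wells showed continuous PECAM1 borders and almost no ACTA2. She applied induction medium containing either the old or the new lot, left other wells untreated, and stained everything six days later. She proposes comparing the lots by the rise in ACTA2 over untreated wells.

A clean starting stain can mislead when stem-cell-derived valve cells have been specified with BMP4 and TGFβ1, because their controls may later become mesenchymal unaided. Her cells were isolated as endothelium and never underwent that specification, so this concern does not apply.

Her analysis should go ahead. She should subtract the untreated ACTA2-positive fraction from each treated fraction and compare the lots across replicates. Cultures behave differently between labs, so the customary look at PECAM1 in her final untreated wells is still worthwhile.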